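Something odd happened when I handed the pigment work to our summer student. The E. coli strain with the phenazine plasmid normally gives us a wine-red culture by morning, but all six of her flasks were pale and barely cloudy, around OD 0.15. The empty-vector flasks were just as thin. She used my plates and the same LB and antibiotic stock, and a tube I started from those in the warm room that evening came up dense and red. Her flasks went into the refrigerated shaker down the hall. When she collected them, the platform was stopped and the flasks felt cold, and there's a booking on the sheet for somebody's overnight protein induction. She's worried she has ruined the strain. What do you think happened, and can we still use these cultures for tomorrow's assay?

Most likely the shaker was turned down for that protein induction, typically to 16 to 18 °C, and then stopped on a timer or wasn't restarted. Cold and poor aeration would explain both the low OD and the missing color. The empty-vector flasks stalled too, and your tube clears the plates, LB and antibiotic. She hasn't ruined the strain. Ask whoever booked the shaker what they set and when it stopped, or check its log.

I wouldn't use these cultures as they are. The cells should be alive, but they have made little pigment, and even if they recover, they won't be comparable with your usual overnights.

Start fresh flasks today from the same plates, including the empty-vector controls, and shake them in the warm room at your usual settings. If that's not specified, 200 to 250 rpm with flasks no more than a fifth full is a good choice. Check that they are clouding before you leave, and confirm normal OD and color in the morning. If the assay needs a longer lead time, I'd move it back a day.

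As a backup, put the stalled flasks in the warm room too. From OD 0.15 they should be visibly denser within two or three hours, which would also support the cold explanation. If they turn red, they will do for a pilot or practice run, provided the controls get the same treatment and you note their history. If they stay thin, or fresh flasks fail in the warm room, compare growth in a tube and a flask from one inoculated batch, since detergent residue in the glassware would be my next suspect.

Let her set up the repeat herself, so she sees it work. It's also worth adding a temperature column to the booking sheet and taping a note with her name, temperature and collection time to the lid whenever she uses a shared shaker.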